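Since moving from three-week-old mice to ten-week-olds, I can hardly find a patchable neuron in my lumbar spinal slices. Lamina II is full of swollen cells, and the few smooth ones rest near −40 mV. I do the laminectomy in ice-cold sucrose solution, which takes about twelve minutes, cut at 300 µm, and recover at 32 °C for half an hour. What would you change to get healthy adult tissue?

My best bet is that the cord is becoming hypoxic during that twelve-minute laminectomy. Adult tissue tolerates this poorly, and bath solution barely reaches a cord still encased in bone. Under deep anaesthesia, perfuse transcardially with about 20 mL of ice-cold, carbogenated cutting solution, then aim to have the cord out within five minutes. A ventral approach, snipping the pedicles and lifting off the vertebral bodies, is often quicker. If you don't need attached roots, hydraulic extrusion takes seconds.

Next I'd change the recovery, since sodium and water entry during rewarming drives swelling. Perfuse and cut in NMDG-HEPES solution containing, in mM, 92 NMDG, 2.5 KCl, 1.25 sodium phosphate, 30 bicarbonate, 20 HEPES, 25 glucose, 5 ascorbate, 3 pyruvate, 2 thiourea, 10 magnesium sulphate and 0.5 calcium chloride. Adjust to pH 7.3 to 7.4 with HCl and check for 300 to 310 mOsm. Recover in this at 32 to 34 °C for just 10 to 12 minutes, then hold in HEPES-containing aCSF at room temperature for an hour. If your current warm half hour is in sucrose, that may itself be contributing.

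The other likely cause is mechanical damage, because tougher adult meninges drag on the blade. Remove the dura and loose arachnoid, trim unwanted roots without pulling, and support the cord in about 3% low-melting agarose. Use a fresh blade at around 0.05 mm/s. Your 300 µm thickness is fine.

To separate these, look 40 to 80 µm below the surface. Healthy cells beneath a dead layer point to cutting damage, whereas swelling throughout suggests hypoxia or poor recovery. Oblique infrared illumination helps you see that deep in adult cord.

If it still fails, run a three-week-old with the same solutions to exclude a bad batch, and try parasagittal slices if you cut transversely, since they spare the rostrocaudal dendrites of lamina II cells. You're aiming for overshooting spikes and resting potentials around −55 to −70 mV.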